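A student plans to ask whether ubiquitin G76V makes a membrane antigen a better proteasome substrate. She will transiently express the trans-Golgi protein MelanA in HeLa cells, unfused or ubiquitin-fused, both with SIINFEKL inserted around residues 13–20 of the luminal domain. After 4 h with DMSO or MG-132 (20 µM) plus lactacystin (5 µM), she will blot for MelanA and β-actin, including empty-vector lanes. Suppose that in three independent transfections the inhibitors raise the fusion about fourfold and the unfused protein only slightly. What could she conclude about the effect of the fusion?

I'll work through what each ingredient does besides its intended job. The SIINFEKL insert changes a short luminal domain close to the membrane anchor, so it might misroute MelanA and expose it to proteasomal quality control. But both constructs carry it, and the unfused protein barely responds to the inhibitors. The insert alone therefore cannot explain the difference. It would have to act only in combination with ubiquitin, which would still be an effect of the fusion on this antigen.

Then I consider the drugs. MG-132 also inhibits calpains and lysosomal cathepsins, which matters for a protein that can travel to lysosomes. Proteasome inhibition can also deplete free ubiquitin and alter expression from plasmid promoters. Assuming the same vector, promoter effects should be shared, as should any effects of DMSO, transfection or actin normalisation. The slight rise in unfused protein suggests that these shared effects are small. The fusion would have to be selectively and rapidly sent to lysosomes to mimic the result, which is much less likely than proteasomal turnover of a classic ubiquitin-fusion substrate. Lactacystin or epoxomicin alone would tighten that point.

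The ubiquitin itself is also a folded domain placed on the end that normally crosses into the lumen, so it could impair membrane insertion as well as act as a degradation signal. That is plausible, but it changes the explanation for the instability without changing the comparison.

I think she can conclude that the G76V fusion makes this MelanA antigen a substantially better proteasome substrate. A fourfold rise in four hours suggests a half-life of roughly an hour, assuming steady synthesis and complete inhibition, while the unfused protein undergoes little proteasomal turnover over that period. The blot does not show where degradation starts or whether antigen presentation improves.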